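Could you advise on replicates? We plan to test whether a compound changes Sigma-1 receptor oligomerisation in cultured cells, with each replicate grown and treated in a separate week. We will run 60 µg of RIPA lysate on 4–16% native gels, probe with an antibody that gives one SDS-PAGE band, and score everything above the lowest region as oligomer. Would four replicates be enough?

Pseudoreplication would be most reviewers' concern, but separate weeks take care of that.

The number you need depends on your score, which trusts one identifier in circumstances where it hasn't been checked. Anything else carrying that signature gets added to your target. Archaeologists meet this when ancient faeces with human-looking lipids prove rich in dog DNA, so that a dog's meals may be credited to people.

Your antibody was checked on denatured protein. On native blots at your load, a strong top band of unknown origin can appear even in knockout cells. If it equalled the specific signal, a real doubling of oligomers from 10% to 20% would read as 55% to 60%, and no amount of replication would correct that.

Treat the top band as probably non-specific. First run wild-type and knockout lysates together at 25 and 60 µg, accepting only regions that vanish in the knockout. Confirm that three hours of 2 µM BD-1047, an antagonist, on intact cells moves signal from the lower protomer region (P) to the middle oligomer region (O). Then calculate O/(O+P), and use its week-to-week scatter to decide whether four replicates suffice.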